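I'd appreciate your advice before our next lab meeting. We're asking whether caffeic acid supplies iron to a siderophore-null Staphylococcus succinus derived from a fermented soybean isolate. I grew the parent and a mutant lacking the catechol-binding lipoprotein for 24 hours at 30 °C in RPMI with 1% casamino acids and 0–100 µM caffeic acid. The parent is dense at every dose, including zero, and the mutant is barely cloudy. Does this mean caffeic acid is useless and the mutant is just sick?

Neither conclusion follows yet. Your zero-dose wells may already hold a catechol-like iron carrier from the casamino acids. That would feed the parent, exclude the mutant, and flatten the dose response. The evidence comes from only a couple of staphylococcal species, so check it in yours.

First, omit caffeic acid and inoculate washed cells into RPMI with and without the hydrolysate. Duplicate both conditions with 20 µM FeCl₃. If the hydrolysate selectively helps the parent and iron brings the mutant level, a carrier is likely. Restore the lipoprotein gene to confirm. If iron leaves the mutant behind, look for another defect.

Second, rebuild the assay in plain RPMI. Should iron-replete yield be too low, add the smallest sufficient amount of filter-sterilized purified amino acids. Proceed once both strains grow weakly alone, both flourish with iron, and a known usable catechol helps the parent only.

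Finally, repeat your doses with matched blanks and subtract each strain's zero-dose OD. A benefit that diminishes in the mutant and reappears after complementation supports caffeic acid delivering iron through this transporter.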